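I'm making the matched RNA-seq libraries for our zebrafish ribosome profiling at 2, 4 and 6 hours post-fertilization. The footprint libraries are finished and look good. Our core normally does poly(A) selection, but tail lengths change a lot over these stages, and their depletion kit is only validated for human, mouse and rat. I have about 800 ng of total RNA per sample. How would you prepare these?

I'd use rRNA depletion with zebrafish-specific probes, followed by a stranded, random-primed library. Poly(A) selection under-recovers short-tailed transcripts, and because tail length is coupled to translation at these stages, it would bias your translation efficiencies directly.

Your 800 ng is enough for a first attempt and a repeat:

- Treat with DNase, clean up, and check integrity, aiming for a RIN of about 8 or higher.
- Deplete 200–300 ng per sample with a zebrafish riboPOOL or an equivalent. Confirm that it covers maternal rRNA, which differs from the somatic type and dominates at these stages, and ideally mitochondrial rRNA too.
- Give the depleted RNA to the core for their usual stranded prep, entering after poly(A) selection. The yield may be too low for Qubit, which is normal. Start with the kit's PCR recommendation for your input, often 11–14 cycles.
- Process all stages together and aim for 30–40 million reads each.

Try one spare embryo RNA sample first and sequence about a million reads. Under 10–20% rRNA is good, and somewhat more only costs depth. Check by sequencing, since a Bioanalyzer trace can miss fragmented rRNA.

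If you'll do this regularly, RNase H depletion with roughly 50 nt DNA oligos tiling both rRNA types is cheaper per sample. The core's kit is worth including in the pilot if ordering is slow, but expect incomplete depletion. If neither works, sequence undepleted RNA much more deeply, which is expensive but avoids tail bias.

For analysis, count both assays over the same CDS regions, using the same read length where mappability matters. ERCC spike-ins added before depletion help track maternal mRNA clearance, although without footprint spike-ins your translation efficiencies remain relative. If you saved RNA from the footprint lysates themselves, use that, because small staging differences matter a lot around genome activation.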